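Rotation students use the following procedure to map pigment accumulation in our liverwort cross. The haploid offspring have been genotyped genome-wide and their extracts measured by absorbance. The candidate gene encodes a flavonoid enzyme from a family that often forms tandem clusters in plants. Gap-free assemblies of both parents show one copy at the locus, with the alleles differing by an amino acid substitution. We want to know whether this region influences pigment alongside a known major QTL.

1. Establish what is segregating, since that determines what the markers must represent. Offspring need individual copy counts when a parent contributes a tandem array, which can change length without any change in its flanks. Both of these parents have a single copy, so there is no array to track and standard marker mapping is appropriate.

2. Assign each plant's parental allele from the markers on either side of the candidate. Use genotype probabilities for recombinants, because their allele is less certain.

3. Normalize absorbance to tissue mass and record the growth tray, so that plant size and lighting are not mistaken for genetic effects.

4. Run the scan with tray and the known QTL as covariates, using a permutation threshold to control false positives across the genome.

5. Give the estimated allele effect and its confidence limits. If there is no peak, those limits show how large an average effect remains plausible. If there is one, follow it with fine mapping or an allele swap, because linkage alone cannot single out the substitution from its neighbors.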